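At a glance, you'd think yeast lacking the chromatin assembly factor CAF-1 were inherently terrible at replicating. But the DNA label EdU can produce that delay, through a sensitivity nobody has explained. Harvesting later doesn't remove the stress, while unlabelled cells replicate roughly on schedule.

Pushing harder can also backfire in bacteria. You follow export of a metal isotope by adding unlabelled metal, but too much can slow the isotope's exit, possibly through toxicity or internal dilution. Either way, the measuring procedure helps manufacture the sluggish result.

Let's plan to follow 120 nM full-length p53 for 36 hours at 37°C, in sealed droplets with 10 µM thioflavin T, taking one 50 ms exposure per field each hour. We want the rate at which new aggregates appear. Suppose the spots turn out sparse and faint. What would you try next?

Again the probe is present while the work happens, so a weak signal could mean that it is obstructing the work. Read dye for EdU or added metal, and assembly for replication or export. In dilute p53, 10 µM thioflavin T does inhibit aggregation, and so does 20. Doubling it would still leave you underestimating the rate.

Go down to 1 µM, which shows individual aggregates without significantly hindering them. Get your sensitivity from imaging, by averaging about fifty 50 ms frames and applying a bandpass filter. Then compare droplets grown at 0, 0.5, 1 and 10 µM, all brought to equal dye before counting. Keep the lowest live-detectable dose that matches zero.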